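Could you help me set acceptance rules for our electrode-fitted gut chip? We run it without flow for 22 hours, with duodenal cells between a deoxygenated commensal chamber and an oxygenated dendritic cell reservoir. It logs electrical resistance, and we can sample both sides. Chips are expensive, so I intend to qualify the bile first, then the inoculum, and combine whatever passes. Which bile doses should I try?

Qualifying ingredients one at a time can exclude your best condition. In a static, hypoxic chamber, bile and commensals may each be destructive yet preserve the barrier together. Spend your chips on complete cultures at 0, 2, 4 and 8 mM, with sterile partners. Back up resistance with live/dead staining and Lucifer Yellow. Accept the dose closest to 4 mM at which complete chips perform like hypoxic chips lacking both ingredients, even if either ingredient fails alone. This rests on limited evidence, so repeat it whenever the donor or community changes.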